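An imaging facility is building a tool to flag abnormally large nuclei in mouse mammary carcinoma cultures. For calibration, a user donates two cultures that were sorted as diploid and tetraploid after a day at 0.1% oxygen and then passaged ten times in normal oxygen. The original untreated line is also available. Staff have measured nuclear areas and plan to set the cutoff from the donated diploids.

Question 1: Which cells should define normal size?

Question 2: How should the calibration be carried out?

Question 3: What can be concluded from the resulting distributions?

Answer 1: Define normal size with never-hypoxic diploids at the same passage as the test cells. Untreated parental cells are second best. The donated diploids carry their exposure history despite sorting, and such cells can acquire tetraploid-sized nuclei during later growth while unexposed diploids remain unchanged. A cutoff based on them could pass most enlarged nuclei as normal.

Answer 2: First, sort diploids and tetraploids from both treated and untreated cultures. Use a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M, and record purity.

Second, image those four fractions and the parental line immediately, every few passages, and at the calibration passage. Any exposed cells needed as true diploid examples should be taken early and verified.

Third, convert every measurement to log2(area / reference median), using the matched untreated diploids. Doubled volume at constant shape corresponds to about 1.6 times the area, or 0.67 on this scale.

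Fourth, choose shared bins from the pooled values, allowing for large nuclei in both treated fractions. Set the cutoff at the reference's 95th percentile, and report each culture's median ratio and proportion flagged.

Fifth, check that the reference has stayed stable over time.

Finally, confirm every fraction's current ploidy by DNA cytometry or chromosome counts, and repeat with independent sorts.

Answer 3: If both treated fractions overlap well above the reference, both have enlarged nuclei. That overlap alone demonstrates neither a failed sort nor reversion of the tetraploids, and it does not imply matching karyotypes or behavior. The early images show which fraction moved. Purity records and repeat sorts help distinguish delayed conversion from overgrowth by a few stray tetraploids.

The expectation of drift rests on limited observations in one Ewing sarcoma line. These mouse cells might not follow it, particularly if they arrest when tetraploid, so the facility's own time course must decide.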